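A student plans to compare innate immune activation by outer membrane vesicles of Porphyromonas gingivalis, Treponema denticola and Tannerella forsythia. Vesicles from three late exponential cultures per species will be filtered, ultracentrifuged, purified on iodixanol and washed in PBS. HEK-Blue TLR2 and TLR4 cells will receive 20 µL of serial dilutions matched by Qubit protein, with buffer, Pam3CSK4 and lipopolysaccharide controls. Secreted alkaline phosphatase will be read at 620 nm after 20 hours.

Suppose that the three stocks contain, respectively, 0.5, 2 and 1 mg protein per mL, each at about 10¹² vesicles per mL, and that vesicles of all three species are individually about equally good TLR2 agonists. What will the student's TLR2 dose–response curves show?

The reporter cells respond to the agonist delivered, while the horizontal axis records protein. These give the same comparison as vesicle number only if protein per vesicle is similar across species. Here, one microgram represents about 2 × 10⁹ P. gingivalis vesicles, 5 × 10⁸ T. denticola vesicles and 1 × 10⁹ T. forsythia vesicles.

At every matched protein dose, the P. gingivalis wells therefore receive four times as many vesicles as the T. denticola wells and twice as many as the T. forsythia wells. With equal activity per vesicle, those ratios translate directly into horizontal shifts. A fourfold shift spans two steps of a twofold dilution series and should be readily visible, although saturating doses would hide it. The buffer and ligand controls would all behave normally and give no warning.

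The TLR2 curves should thus be roughly parallel, with similar plateaus if saturation is reached, but P. gingivalis will appear most potent, T. forsythia intermediate and T. denticola least potent. Their half-maximal protein doses will be in a ratio of about 1:2:4, respectively. This is a valid ranking per microgram of protein, but it would mislead if read as a difference between individual vesicles. The student should count particles, for example by nanoparticle tracking, and also plot the responses against vesicle number, where the three curves should approximately coincide.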